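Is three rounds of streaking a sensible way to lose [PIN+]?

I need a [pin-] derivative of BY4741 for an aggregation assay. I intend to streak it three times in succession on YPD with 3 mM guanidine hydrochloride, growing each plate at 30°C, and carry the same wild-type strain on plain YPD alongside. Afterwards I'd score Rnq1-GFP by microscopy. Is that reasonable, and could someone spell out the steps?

Yes, that is the standard procedure. Guanidine at 3 mM becomes a growth problem for wild-type laboratory yeast on rich agar at about 22°C, where it inhibits colonies and can prevent them entirely. Your plates will be at 30°C, where growth is nearly normal, so your plan stands as written.

1. Dissolve guanidine hydrochloride in water to make a 1 M stock and filter-sterilize it.

2. Autoclave your YPD agar and let it cool to pouring temperature. Add 3 mL of stock per litre for the curing plates, mix well, and pour. Pour the plain plates without the addition.

3. Streak a fresh colony of your starting strain for single colonies on each medium. Grow both plates at 30°C for two to three days.

4. Pick a few isolated colonies and restreak each on the same medium it came from. Repeat once more to make three passages. Guanidine inhibits the Hsp104 activity that breaks prion aggregates into new seeds, so the existing seeds are diluted out as the cells divide.

5. Streak colonies from the third passage on plain YPD to recover individual clones.

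6. Introduce your Rnq1-GFP reporter into samples of several treated clones and the untreated line, and express it as you normally would.

7. Examine the cells under the microscope. The untreated [PIN+] line should show fluorescent foci, while cured clones should show diffuse cytoplasmic fluorescence.

Expect the guanidine plates to produce colonies on roughly the same schedule as the plain ones, so allow a week or a little more for the three passages. Go ahead with 3 mM at 30°C, and freeze a clone with diffuse fluorescence as your [pin-] stock.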